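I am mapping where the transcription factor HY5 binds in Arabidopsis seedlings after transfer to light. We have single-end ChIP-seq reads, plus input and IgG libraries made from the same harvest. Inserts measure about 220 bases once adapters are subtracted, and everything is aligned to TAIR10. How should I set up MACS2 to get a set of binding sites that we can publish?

Plan on three runs: one against input, one against IgG, and one without `-c`. Give each `--nomodel --extsize 220 -q 0.05` and the same Arabidopsis effective genome size, then remove blacklisted regions. Fixing the length matters because a poor automatic estimate can itself change the count greatly.

Simply supplying input is not necessarily conservative. It replaces the background estimated from the surrounding 10 kb of ChIP signal, and wherever it runs too low, ordinary noise can become significant. Be suspicious if either control gives several times more peaks than the run without one.

The deciding step is to split the calls into shared and run-specific groups, since strong shared sites can hide weak additions. For each group, compare summit height with flanking ChIP coverage, and G-box frequency with matched random regions.

Keep a control that mostly removes artifacts or adds convincing sites. If its additions are flat and motif-poor, publish the no-control set after dropping obvious control pileups. Support for omitting controls is narrow, so rely on your own comparison, confirm known HY5 targets, and report all three counts.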